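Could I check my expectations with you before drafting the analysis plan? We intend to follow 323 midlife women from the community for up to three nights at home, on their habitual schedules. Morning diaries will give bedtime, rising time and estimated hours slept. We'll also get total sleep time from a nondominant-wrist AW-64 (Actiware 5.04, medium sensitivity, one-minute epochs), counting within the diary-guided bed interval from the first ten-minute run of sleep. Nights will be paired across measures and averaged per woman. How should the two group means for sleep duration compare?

I start with what each step does besides measuring sleep. The watch records movement, so lying quietly awake tends to be scored as sleep. Could that lift actigraphy above the diary? It can in women with insomnia, who may lie still for long periods and also underestimate their sleep. In a community sample, though, they would have to outweigh the majority, who tend to report most of their time in bed as sleep and forget brief awakenings. I doubt they will.

Next I consider the scoring. Medium sensitivity with one-minute epochs marks sufficiently active minutes as wake, including turning over or throwing off covers during a hot flush. That plausibly removes roughly 40 to 60 minutes a night, more than most women will remember. The ten-minute onset rule trims a little early, broken sleep, while the strap itself should disturb very little.

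Finally, the diary also sets the scoring window, so an error in bedtime can move both measures together. That makes them partly dependent, but it doesn't force the totals to match, because each subtracts wakefulness differently. Pairing nights and averaging per woman preserves that difference.

I would therefore expect the diary mean to exceed the actigraphy mean, by roughly 20 to 45 minutes, with some poor sleepers showing the reverse. I would plan around the paired diary-minus-actigraphy difference and describe it as disagreement between methods, since neither measures true sleep directly.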